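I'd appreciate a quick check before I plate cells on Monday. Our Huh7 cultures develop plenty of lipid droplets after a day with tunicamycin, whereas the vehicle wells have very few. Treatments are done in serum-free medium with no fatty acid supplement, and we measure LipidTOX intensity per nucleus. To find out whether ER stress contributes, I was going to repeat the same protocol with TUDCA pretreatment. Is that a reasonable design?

Run it as you propose, comparing vehicle, TUDCA, tunicamycin and both together. Chaperone rescue can be hidden when a heavy palmitate supplement produces much of the lipid by itself, which calls for testing lower loads. Your medium has no added fatty acids and the stressor already gives a clear signal, so that concern does not apply. Compare lipid per nucleus across independent repeats, checking that cell counts hold and that TUDCA lowers early CHOP and spliced XBP1. A fall in lipid would support ER stress involvement, although TUDCA is not fully specific.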